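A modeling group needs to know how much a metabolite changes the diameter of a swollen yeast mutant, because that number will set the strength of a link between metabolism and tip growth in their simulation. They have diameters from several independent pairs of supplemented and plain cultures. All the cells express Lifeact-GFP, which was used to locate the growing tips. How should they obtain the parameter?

Most people would subtract treated from untreated diameter. But Lifeact can partly correct shape. Suppose the mutant has excess width D, the reporter removes L, and treatment can remove T, stopping at normal width. Untagged rescue is min(T, D), whereas tagged rescue is min(T, D − L), which vanishes as L approaches D.

This model is illustrative and evidence for masking is thin, so measure both rescues alongside wild type. Report their difference with a confidence interval, and use untagged values if baseline or response shifts. Deleting a degrading enzyme tests whether breakdown limits T; stronger rescue suggests the intact metabolite acts.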